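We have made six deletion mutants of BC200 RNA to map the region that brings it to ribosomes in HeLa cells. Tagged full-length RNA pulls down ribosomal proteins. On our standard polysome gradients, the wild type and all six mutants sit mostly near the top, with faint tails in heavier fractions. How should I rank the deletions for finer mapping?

Postpone ranking, because those tails may only reflect what survived fractionation. First stabilize the wild type by fixing cells in about 2% formaldehyde for 10 minutes at room temperature. Quench with glycine and lyse with sonication, which fixed polysomes tolerate. Milder fixation can still lose much of the bound RNA.

That dose needs checking in your cells, so compare 0, 0.5, 1, 2% and one higher. Score signal at 40S and heavier over total signal, stopping at a plateau or before lysis deteriorates. Accept wider peaks, then rank every mutant at that dose.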